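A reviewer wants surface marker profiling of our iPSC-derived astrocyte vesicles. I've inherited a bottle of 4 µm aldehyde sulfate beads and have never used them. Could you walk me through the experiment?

These beads adsorb vesicles passively, making them large enough to stain and read on an ordinary cytometer. They bind free protein too, so start with clean vesicles, ideally purified by size exclusion, in PBS without BSA, Tris or glycine. Check that the inherited beads haven't been frozen and disperse into singlets after vortexing.

- Mix about 5 µg of vesicles with 10 µl of beads (usually 4% w/v) for 15 minutes at room temperature. Add PBS to 1 ml and rotate for two hours, or overnight at 4 °C.
- Add glycine to 100 mM for 30 minutes to quench the aldehydes, then block with 5% BSA.
- Wash three times in PBS with 0.5% BSA, spinning at about 3,000 × g for five minutes. The pellet is faint, so leave a little liquid behind.
- Resuspend in 500 µl and stain 10 to 20 µl per tube, made up to 50 µl with titrated antibody, for 30 minutes at 4 °C in the dark.
- Wash twice, gate singlet beads on scatter and collect 5,000 to 10,000 events.

I'd stain CD9, CD63 and CD81 separately, plus GLAST and CD44 to support astrocyte origin, although CD44 isn't specific. Choose extracellular epitopes (ACSA-1 suits GLAST), use PE for dim markers and confirm the antibodies on your cells. GFAP is internal, so keep it for a blot.

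Include matched isotypes, blocked vesicle-free beads with each antibody, and beads coated with unconditioned medium taken through the same isolation. These controls can miss antibody sticking to vesicles, so GLAST and CD44 should also exceed their staining on equal amounts of identically processed vesicles from cells confirmed to lack them. If vesicle-free beads stain despite blocking, try staining the vesicles and removing free antibody by size exclusion before coupling, keeping the same controls.

Pilot CD63 and CD81 with 1, 5 and 10 µg of vesicles first, looking for signal that rises with input. If it stays weak, medium proteins are probably competing for the surface, so clean up further or switch to anti-tetraspanin capture beads.

For the reviewer, show histogram overlays and median fluorescence relative to controls from three independent differentiations. Each bead carries many vesicles, so the percentage of positive beads isn't the percentage of positive vesicles.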